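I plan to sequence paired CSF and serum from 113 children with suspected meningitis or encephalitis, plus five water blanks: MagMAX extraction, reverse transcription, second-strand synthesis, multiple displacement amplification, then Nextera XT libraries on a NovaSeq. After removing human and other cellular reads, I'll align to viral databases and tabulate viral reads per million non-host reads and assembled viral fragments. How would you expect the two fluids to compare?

The comparison depends on what each fluid brings to the amplification. Children's serum commonly carries anelloviruses, whereas CSF usually holds very little viral nucleic acid, even in encephalitis.

Unequal depth or human content could create a difference, since both cell-free DNA in serum and leukocytes in inflamed CSF consume reads. Normalising to non-host reads removes much of this effect, although shallow libraries still yield noisy ratios and fewer assembled fragments. Reversing the ranking would require serum to lose so much depth that its commonest viruses disappeared, which is unlikely on a NovaSeq. Subsampling pairs to equal depth would check this.

Multiple displacement amplification also selects among templates. Phi29 polymerase copies small circles repeatedly, while short linear cDNA amplifies poorly. The resulting bias can reach orders of magnitude, favouring anelloviruses over RNA viruses such as enteroviruses. This should widen serum's lead, so the size of the gap will not represent relative viral load.

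Finally, beads, buffers and enzymes contribute their own nucleic acid, including phage, circular viral DNA and retroviral sequence from reverse transcriptase preparations. In nearly empty CSF, these can supply most viral hits, and removing cellular reads enlarges their share. This could erase or reverse the difference in unfiltered totals for some pairs, but should not do so for credible human viruses. The five blanks will identify recurrent contaminants, though they may miss sporadic ones.

Serum should therefore show more human viral reads per million and more assembled fragments overall, dominated by anelloviruses. Most CSF samples should be sparse and resemble the blanks, with a minority containing a convincing pathogen, sometimes more abundantly than the paired serum. Anelloviruses, other human viruses and blank-associated taxa should be tabulated separately, and candidate pathogens confirmed by PCR on extract that has not undergone displacement amplification.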